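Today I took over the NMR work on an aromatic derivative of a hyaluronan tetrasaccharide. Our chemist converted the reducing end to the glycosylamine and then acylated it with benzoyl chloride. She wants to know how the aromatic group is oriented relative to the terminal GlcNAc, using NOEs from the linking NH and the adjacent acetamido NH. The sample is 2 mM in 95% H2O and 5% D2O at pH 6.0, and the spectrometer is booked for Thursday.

Do these two protons need different conditions? They would if the sugar had been reductively aminated with 2-aminobenzoic acid. That chemistry leaves an aniline NH, which seems to exchange by protonation even in mildly basic water. I would then screen up to about pH 10, expect the best balance near 9.4, and check the shifts against pH 6.

Our compound was made by acylation, however, so its linking nitrogen belongs to an amide. It is far harder to protonate than an aniline, and the acetamido nitrogen is an amide too. Both protons should exchange slowly in mildly acidic water. Moving into alkali would only speed up their exchange and cost me signal.

I will keep the sample at pH 6.0. On Thursday I will take a routine 1D spectrum to locate the NH signals, assign them by TOCSY, and collect the NOESY with water suppression that avoids presaturation. I will also measure their three-bond couplings for torsion restraints. These conditions let me compare the shifts directly with ordinary hyaluronan assignments, and no extended titration is needed.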